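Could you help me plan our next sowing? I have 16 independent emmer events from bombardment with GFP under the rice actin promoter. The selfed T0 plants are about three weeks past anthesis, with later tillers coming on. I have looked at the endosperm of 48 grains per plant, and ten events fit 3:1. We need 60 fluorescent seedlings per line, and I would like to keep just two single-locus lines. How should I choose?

Hold on to all the events until you have compared endosperm and seedling in the same grains. Both normally inherit the same inserts, but bright endosperm can accompany a dark embryo, even with the actin promoter. Your ten 3:1 events need this check too, since something like a fifth of such events may segregate differently in embryos.

1. At 20–25 days after anthesis, take about 48 grains per event, including dark ones. Score each endosperm, isolate its embryo into a numbered position, and score that after a few days of germination.

2. Tally grains as bright in both tissues (a), endosperm alone (b), embryo alone (c), or neither (d).

3. Calculate a/(a+b) for each event. This should drive your choice, because N bright grains predict N × a/(a+b) bright seedlings. For 60, you need 60 × (a+b)/a grains, plus a margin for chance and failed germination. If n bright grains all agree, the 95% upper limit on failure is about 3/n, so 36 agreements still allow about 8%.

4. Compare each tissue's counts with 1:1, 3:1 and 15:1. Sum (observed − expected)²/expected and reject a ratio above 3.84. Possibly none will fit, and matching ratios cannot replace the paired tally.

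5. Read 3:1 as one expressing locus, which may hold several copies.

6. Choose your final plants by seedling fluorescence. Run PCR on dark seedlings to separate silent carriers from noncarriers, and look at expression again in T2.

Until you have counts, budget for nine expressing seedlings per ten bright endosperms. That average has a narrow basis, one cultivar and construct, and the loss is uneven. Many events lose almost nothing, while a few lose everything, which no extra sowing will fix. I would therefore keep four or five verified events.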